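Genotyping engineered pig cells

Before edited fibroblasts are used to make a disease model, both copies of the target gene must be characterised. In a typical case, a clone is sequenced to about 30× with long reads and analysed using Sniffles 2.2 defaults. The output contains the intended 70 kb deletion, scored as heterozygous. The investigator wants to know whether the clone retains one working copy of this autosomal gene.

One call cannot settle this. The caller's coverage filter for events above 50 kb can retain one deletion yet discard a larger one on the homologous chromosome. Leave the genotype open until binned depth has been plotted across the locus and a few flanking megabases, taking copy number as twice local depth over diploid depth. Rerunning with `--long-del-coverage 1.5` may recover the lost deletion, which then requires support from depth and junction reads. Large gains may escape calling despite adjusted filters and realignment, and should be read from the depth profile.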